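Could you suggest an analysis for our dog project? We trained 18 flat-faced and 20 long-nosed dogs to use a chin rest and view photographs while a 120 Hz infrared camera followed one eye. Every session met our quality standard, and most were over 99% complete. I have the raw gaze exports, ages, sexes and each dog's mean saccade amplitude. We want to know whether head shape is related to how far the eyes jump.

Calculate each dog's percentage of invalid samples. Fit `amplitude ~ head_shape + age + sex`, then add `percent_invalid` as a continuous term. Report both head-shape estimates and the loss slope with confidence intervals.

Brief gaps clip or erase saccades, especially large ones, so dogs that track worse can appear to make smaller movements even in nearly complete recordings. Keep the term even if facial anatomy causes the gaps, because clipping is still measurement error. If the difference fails adjustment, describe it as inseparable from tracking quality, though possibly real.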